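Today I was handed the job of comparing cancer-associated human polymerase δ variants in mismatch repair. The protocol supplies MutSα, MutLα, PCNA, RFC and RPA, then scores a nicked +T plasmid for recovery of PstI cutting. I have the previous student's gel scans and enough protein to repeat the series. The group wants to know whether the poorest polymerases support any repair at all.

Could a dead polymerase still give bands? Yes, because PstI can nick the unrepaired site's insertion-free strand, and a nearby MutLα nick opposite finishes the break. I therefore need a polymerase-free tube retaining all the nicking machinery, including MutSα. I'll compute 100 × fragments / (fragments + full-length linear DNA), subtract that tube from each variant, and record both numbers.

Dropping MutSα would hide those nicks and might increase strand displacement, so I won't subtract that value. For mispair dependence, I'll use binding-defective MutSα corresponding to yeast Msh2-Msh6(F337A).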